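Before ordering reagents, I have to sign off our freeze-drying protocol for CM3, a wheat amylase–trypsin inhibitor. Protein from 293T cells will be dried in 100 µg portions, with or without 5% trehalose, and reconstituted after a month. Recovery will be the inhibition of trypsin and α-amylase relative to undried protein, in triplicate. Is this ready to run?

Everything is divided by a reference value that we expect only because wheat-derived preparations have it. Ours is a single recombinant component, and activity does not automatically follow a protein into a new host and out of its complex. A missing reference signal leaves a recovery figure meaningless.

The undried CM3 is that reference, and it will probably read zero in both assays. I would have used up the batch with no way to tell whether trehalose helps.

So the readout must change. Human-cell CM3 inhibits neither namesake enzyme, in common with 0.19, CM1 and CM3 from Pichia, and the cause is unresolved. It does inhibit α-glucosidase, on the strength of one report, so I will validate that before drying anything. I will preincubate CM3 dilutions with yeast enzyme for 10–15 minutes at 37 °C, add p-nitrophenyl-α-D-glucopyranoside, and read rates at 405 nm. Fresh protein and acarbose should inhibit, and a mock purification should not. Trehalose can interfere with glucosidases, so I will remove it or match it in every well. Recovery will be 100 × IC50(undried) / IC50(dried).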